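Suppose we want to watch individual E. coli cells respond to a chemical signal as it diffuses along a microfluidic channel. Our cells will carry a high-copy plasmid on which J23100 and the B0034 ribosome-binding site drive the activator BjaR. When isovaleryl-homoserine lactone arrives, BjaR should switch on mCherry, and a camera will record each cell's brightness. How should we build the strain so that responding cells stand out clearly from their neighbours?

Look at what sits in front of bjaR: a strong promoter and a strong ribosome-binding site, on a high-copy plasmid. You might think that guarantees a bright response. But abundant BjaR activates its promoter without any signal, so cells glow before anything reaches them, and a longer exposure just brightens both groups.

So make less of it. Change the activator's B0034 to B0033, keep its ATG, and leave mCherry's translation alone. In E. coli XL10-Gold cultures reporting with GFP, this cuts background about tenfold and also makes induced cells about four times brighter. Why they get brighter is still unsettled. You pay in sensitivity, needing about four times as much inducer for a half-maximal response. If you care about the faint leading edge of the gradient, add the BjaR substitution S107R, which lowers that concentration about sixfold.

Those figures come from bulk GFP cultures, so image the old and new strains in your channel at zero, working and saturating inducer. Start with B0033, and keep it as long as cells at the working dose show up clearly.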